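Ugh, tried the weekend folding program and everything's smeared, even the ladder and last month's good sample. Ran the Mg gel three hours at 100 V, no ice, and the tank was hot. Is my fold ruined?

Probably not. The ladder and last month's good sample smeared too, so the gel failed and tells you nothing about the new fold. Magnesium buffer draws a lot of current, and three hours without cooling can exhaust the buffer, soften the gel and even melt origami in the lanes. Whatever stayed in your tube saw none of that.

1. Cast a fresh 1.5 to 2% gel and use fresh running buffer, both 0.5x TBE with 11 mM MgCl2 or your usual recipe. Add the magnesium after the agarose has cooled a little.
2. Chill the buffer and stand the tank in an ice-water bath.
3. Load the new fold, last month's sample, bare scaffold and the ladder.
4. Run at 60 to 70 V for about two hours. Check halfway, and lower the voltage if the buffer feels warm.

If the controls are sharp and the new fold gives a tight band level with the old sample (assuming the same design), you're fine. If only the new fold smears, check its magnesium and the cycler log, look for evaporation, and refold with your previous program alongside. If everything still smears in a cold tank, remake the buffer from fresh stocks, since an overly concentrated one would also explain the heat.

Keep the fold in the fridge until then.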